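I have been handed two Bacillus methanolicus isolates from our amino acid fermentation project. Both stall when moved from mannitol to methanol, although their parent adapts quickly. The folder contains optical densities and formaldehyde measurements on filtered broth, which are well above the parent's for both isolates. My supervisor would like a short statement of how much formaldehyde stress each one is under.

A quick answer would label both isolates poisoned, when either might simply be losing carbon. Cells can shed severalfold more formaldehyde while remaining viable and normal inside, so I need pellets and colony counts.

I'll start the isolates and parent near OD600 0.2 for adequate biomass. Every two to three hours, I'll plate cells and promptly spin 5 mL at 16,000 × g, saving all the broth for formaldehyde and formate assays. Each pellet goes into a small, measured volume of Tris-buffered saline for five one-minute bead-beatings, with two minutes on ice after each.

I'll incubate 50 µL cleared lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes, add a fixed volume of 33 mM periodate, and read at 550 nm against fresh standards. Multiplying that concentration by resuspension volume and dividing by total cell volume gives the internal level.

An excess over the parent with declining counts would support toxicity, while normal levels and steady counts would favor leakage. These patterns come from another species, so I'll check lysis and spike recovery first.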